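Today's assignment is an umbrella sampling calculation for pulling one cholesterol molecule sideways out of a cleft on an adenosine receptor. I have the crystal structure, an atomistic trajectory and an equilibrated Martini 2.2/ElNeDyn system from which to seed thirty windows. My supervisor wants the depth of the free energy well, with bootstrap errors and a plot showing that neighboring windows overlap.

Good overlap cannot tell me whether the cleft has the right shape. With only the backbone networked, a buried ring may swing toward lipid, and all thirty windows could inherit it. I need distances from the outermost beads of the cleft's bulky residues to a core backbone bead, in the seed and every window, alongside their mapped crystal values. Any residue that settles outward while staying tucked in atomistically gets reset and held by an internal distance restraint, identical across windows and active during all sampling. I will tune its stiffness to match orientation, regardless of well depth.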